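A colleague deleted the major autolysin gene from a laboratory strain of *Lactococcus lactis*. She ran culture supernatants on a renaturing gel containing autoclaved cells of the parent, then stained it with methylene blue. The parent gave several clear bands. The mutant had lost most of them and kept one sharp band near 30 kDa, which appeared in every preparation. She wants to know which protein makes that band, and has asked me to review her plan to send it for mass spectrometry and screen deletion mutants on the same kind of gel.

Her plan is sound, and she should keep her substrate.

Parental cells become a concern when an expected enzyme gives no band. Clearing requires loss of wall material, and a heavily cross-linked wall probably holds together after limited cutting. Autoclaved cells of a less cross-linked derivative of the same strain may then reveal the enzyme. Here, however, the protein she wants already gives a sharp, repeatable band on parental cells. Building a weaker substrate would not help her name it.

She can proceed as follows.

1. Harvest the parent as before, wash and autoclave the cells, and cast them at her usual concentration. About 0.2% weight/volume is conventional.
2. Load about 20 µL of overnight supernatant from the parent and the mutant. Run the same samples on an ordinary gel, with the same size markers.
3. Renature the substrate gel under the conditions that already work for her, and stain with 1% methylene blue in 0.01% potassium hydroxide.
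4. Cut the region matching the band from the ordinary gel and submit it for mass spectrometry.
5. List every plausible hydrolase in the slice. Several can migrate together, and the most abundant need not be responsible.
6. Delete each candidate in the autolysin mutant. Look for loss of the band, followed by its return on complementation.
7. Purify the protein and confirm that it digests this strain's walls in solution. Test native and acid-stripped walls in parallel, because removing wall polymers helps some enzymes and leaves others inactive.

If deletion, complementation and digestion agree, she can assign the band. That will not establish that the strain has no further hydrolases, but she has asked only about this one, and her present gels are suited to the job.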